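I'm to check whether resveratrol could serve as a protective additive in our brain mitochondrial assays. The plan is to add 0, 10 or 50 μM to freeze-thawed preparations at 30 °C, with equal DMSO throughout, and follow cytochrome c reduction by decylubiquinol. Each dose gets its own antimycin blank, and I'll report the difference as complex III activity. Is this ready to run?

Solvent effects are the obvious worry, but every cuvette gets the same DMSO.

What bothers me more is that activity is defined as a difference, and the additive can itself exchange electrons. Subtraction assumes that the background runs equally fast with the enzyme working or blocked. A side reaction competing for the enzyme's substrates may run faster in the blocked cuvette, so that too much is taken away.

Resveratrol at 50 μM can raise the antimycin-insensitive rate while the total holds, probably through nonspecific electron transfer, though the evidence is thin. I could reject the additive as an inhibitor without having shown any inhibition.

Matched blanks won't prevent that, so the reporting must change. I'll keep both initial rates for every preparation, calculate changes from its own vehicle with confidence intervals across preparations, and plot total, insensitive and sensitive rates in the same units. A falling total over a stable background would support inhibition. If only the background moves, I'll report suspected interference and check oxygen consumption before judging the enzyme.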